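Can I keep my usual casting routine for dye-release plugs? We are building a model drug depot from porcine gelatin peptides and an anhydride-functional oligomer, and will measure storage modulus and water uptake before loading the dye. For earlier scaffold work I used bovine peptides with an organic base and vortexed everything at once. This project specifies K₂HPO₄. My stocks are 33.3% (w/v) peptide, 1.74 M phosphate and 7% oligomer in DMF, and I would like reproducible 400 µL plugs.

You will need two mixing stages. Start with just 180 µL of peptide and 20 µL of phosphate. A white solid will probably appear. Vortex well for at least half a minute, and longer if you can see any trace of it. Once the solution is perfectly clear, add 200 µL of oligomer, vortex for 5 s and fill the mould without delay.

Your old routine would let cross-linking get under way while that solid was still dissolving. The plugs would be nonuniform and have a reduced storage modulus, which is a poor basis for release measurements. Saving the phosphate for the end should carry the same risk, though that is reasoning without a direct test. Keep the full amount despite the cloudiness, since it maintains the amines in their reactive form.

I can't promise that every gelatin clears, so try the first stage alone with your porcine material. Then cast a few plugs alongside organic-base ones and compare modulus, water content and salt-corrected dry mass after washing. Expect the phosphate plugs to take around three times longer to gel.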